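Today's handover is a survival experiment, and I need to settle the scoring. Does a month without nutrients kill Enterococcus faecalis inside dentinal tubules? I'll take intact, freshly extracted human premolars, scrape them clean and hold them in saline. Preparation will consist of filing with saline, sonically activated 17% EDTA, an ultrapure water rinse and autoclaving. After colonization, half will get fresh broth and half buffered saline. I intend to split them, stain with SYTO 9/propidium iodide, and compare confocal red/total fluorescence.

A rushed analysis of root images can count dentin as dead bacteria. That problem arises in dentin exposed to sodium hypochlorite and EDTA, which fluoresces red after staining even without inoculation. Hypochlorite can enter either during preparation or as the treatment, so those are the two places for me to look.

It appears in neither. These teeth are cleaned by hand, held and filed in saline, and finished with EDTA and water. Afterward they get only broth or buffer. Whether hypochlorite makes dentin retain dye, autofluoresce or expose its own nucleic acids, it has to touch the tooth to do so. My preparation is already the one recommended for this imaging, and it supports colonization. I can read the stain in the ordinary way.

Here is the work in order.

1. I'll prepare and colonize all the roots together, then allocate them at random to broth or buffer.
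2. I'll keep both groups at the same temperature for the month and change their liquids on the same schedule.
3. I'll rinse and split each root, then stain it in the dark with one dye mixture for a fixed time.
4. I'll collect stacks at preset coronal, middle and apical positions, using the same laser power, gain and pinhole throughout.
5. I'll apply one set of thresholds and calculate red/(red + green) for each stack, taking red as membrane-damaged bacteria.
6. I'll average the stacks within each root, since the root is my experimental unit, and estimate the difference between groups with a confidence interval.

The design stays as it is. I'll book the confocal for the end of the month and interpret a higher red fraction in the buffer group as loss of viability under starvation.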